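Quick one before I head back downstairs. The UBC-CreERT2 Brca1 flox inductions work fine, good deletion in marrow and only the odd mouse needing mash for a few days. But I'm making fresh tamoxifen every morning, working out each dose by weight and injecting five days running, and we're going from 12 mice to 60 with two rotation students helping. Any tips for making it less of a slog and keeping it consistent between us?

The biggest saving is to make one batch for the whole cohort, since tamoxifen in oil doesn't need preparing daily. Keep your current dose and five-day schedule, as you know they work.

1. Dissolve it at your usual concentration, typically 20 mg/ml in corn oil, shaking overnight at 37°C in the dark. Sixty mice at about 100 µl for five days need 30 ml, so make 40 ml (800 mg).
2. Freeze single-day aliquots at minus 20°C, protected from light, and use them within a month. Warm to 37°C, mix and check for crystals before dosing.
3. Set each mouse's volume from its day 1 weight using a printed chart. At 75 mg/kg and 20 mg/ml, that is 75 µl for 20 g, 94 µl for 25 g and 113 µl for 30 g. Keep weighing for welfare, but recalculate only after a change of about 10%.
4. Run three waves of 20, with genotypes and sexes balanced in each, which also spreads out the harvests.
5. Have both students trained and signed off, and watch their first sessions. Use Luer-lock syringes, since oil can push needles off, with a fresh 25 or 26 gauge needle per mouse, and alternate sides daily.
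6. Work in pairs, one injecting and one checking IDs and recording. Spread each injector across the groups.
7. Give every cage mash from day 1, and post one sheet with weight limits, contacts and tamoxifen handling precautions, including the pregnancy hazard.

If weights within each sex fall within about 10% of the mean, one fixed volume per sex is simpler still. Three doses may also suffice, but compare marrow deletion in a few mice first. Tamoxifen chow saves the most handling, though uneven intake and early weight loss make it a poor swap mid-study.

Check deletion by qPCR in a few mice per wave at a fixed interval after dosing, because undeleted cells can outcompete Brca1-null marrow and mimic poor injections.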